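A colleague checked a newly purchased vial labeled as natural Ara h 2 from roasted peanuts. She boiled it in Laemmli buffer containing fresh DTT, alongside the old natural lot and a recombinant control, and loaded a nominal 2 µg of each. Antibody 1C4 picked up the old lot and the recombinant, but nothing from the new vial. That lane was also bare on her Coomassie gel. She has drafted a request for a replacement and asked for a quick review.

Her conclusion is sound. One would hesitate to blame the vial if the samples had been unreduced, since 1C4 can then fail on authentic roasted peanut protein despite a convincing recombinant band. She used fresh DTT, however, and the old natural lot appeared under identical treatment. The bare Coomassie lane also points to missing protein, because a recognition failure would leave stainable bands. The new solution evidently contains far less Ara h 2 than its label claims. She should send the request as drafted, with both images attached.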